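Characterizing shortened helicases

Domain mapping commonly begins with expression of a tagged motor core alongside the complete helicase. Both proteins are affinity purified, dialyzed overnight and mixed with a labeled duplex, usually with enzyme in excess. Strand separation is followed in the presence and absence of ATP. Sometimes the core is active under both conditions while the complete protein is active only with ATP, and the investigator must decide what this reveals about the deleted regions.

Such results can arise when a core binds nucleotide in the cell and keeps it throughout preparation. With enzyme in excess, even one nucleotide per subunit far outnumbers the DNA molecules. Parallel purification does not control for this, because retention can differ between constructs.

Before invoking altered regulation, a nuclease or passive melting, measure each protein's A260/A280 ratio, R, against dialysis buffer. Estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where ε is the tagged protein's molar extinction coefficient at 280 nm. This attributes all excess absorbance to adenine nucleotide, although nucleic acid also raises R.

Continue dialysis until R plateaus near 0.6, and verify protein integrity by SDS-PAGE. Most importantly, assay equal concentrations of the starting and redialyzed material with and without ATP. Activity that vanishes on dialysis and returns with ATP supports carryover. An inactive Walker A lysine-to-alanine version of the core additionally argues against a contaminating enzyme.

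How widely retention occurs is unknown, and the evidence is indirect. Identifying the bound material requires chromatography or mass spectrometry of a denatured extract.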